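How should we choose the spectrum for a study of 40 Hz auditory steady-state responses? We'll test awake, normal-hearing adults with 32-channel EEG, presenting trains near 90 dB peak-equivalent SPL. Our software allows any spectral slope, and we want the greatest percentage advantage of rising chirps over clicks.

You are offsetting inputs in time at a strength where they cross into each other's channels. Better agreement between channels may then be bought with poorer agreement inside each.

In the cochlea, intense bass crosses into the base. Favouring it because apical delays are longest could thus reduce the advantage you want.

For transient brainstem responses at this level, chirps diminish basal contributions, probably by desynchronizing on- and off-frequency excitation. Pink spectra magnify the loss without lifting percentage apical gain, and so trail white even for wave V. Your response has cortical sources too, so this is only a suspicion for it.

Start with white, and pilot it against pink, giving each chirp a click matched in spectrum and energy. Calculate 100 × (chirp − click)/click for the 40 Hz amplitude in each listener. White should come out ahead if the pattern carries over, but let that comparison decide.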